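An empty map is easily mistaken for proof that a protein doesn't bind DNA. In one yeast method, the protein carries a nuclease on a flexible leash, marking its sites with cuts. Shorten the leash and the marks may disappear, probably because the nuclease falls short of the DNA.

Any indirect signal has requirements of its own, and can fail while the underlying activity continues.

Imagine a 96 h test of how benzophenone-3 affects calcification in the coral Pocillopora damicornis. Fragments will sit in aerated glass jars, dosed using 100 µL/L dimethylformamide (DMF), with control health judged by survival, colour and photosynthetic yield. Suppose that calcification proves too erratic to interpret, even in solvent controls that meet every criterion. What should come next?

Before buying more fragments, notice that those criteria stand to stress as cuts stand to binding. A coral can be troubled without paling or dying, so the solvent might be dismissed too soon. In Montipora digitata, DMF can cause unexplained ejection of digestive filaments below this customary dose, while such criteria detect nothing at fifteen times as much.

Whether Pocillopora does likewise, or calcifies differently as a result, needs checking. Compare filament ejection and calcification with and without DMF. If the solvent is responsible, omitting it should steady the measurements. Then dose from seawater stirred with excess compound in glass for 48 h, letting it settle for an hour, diluting the central 80% and verifying the concentrations.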